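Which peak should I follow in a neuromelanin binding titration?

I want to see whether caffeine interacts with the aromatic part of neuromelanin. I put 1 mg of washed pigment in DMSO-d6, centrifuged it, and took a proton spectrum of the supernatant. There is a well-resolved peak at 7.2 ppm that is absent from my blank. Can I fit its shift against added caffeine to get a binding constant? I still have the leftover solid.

Re-extract that solid and measure diffusion before you titrate anything. The 7.2 ppm peak typically goes away after two or three extractions, so your fit could describe a loosely associated compound instead of melanin. Such compounds stand out because just 5% or so of the pigment enters solution. They come from the pellet, which is why your blank looks fine.

Cover the pellet with 0.7 mL of fresh DMSO-d6 and stir very slowly for 48 hours; no sonicator is needed. Centrifuge and measure the clear liquid. Do this two or three times, running these and your original extract under identical conditions. Budget about 8,000 scans apiece at 400 MHz, with WATERGATE.

Follow with water-suppressed DOSY, trying a 200 ms diffusion time, 2 ms gradients and 32 strengths. Be wary of any peak that washes out or diffuses faster than the one at 5.1 ppm.

The survivors will be mainly lipid, including dolichol at 1.6, 2.0 and 5.1 ppm. The melanic portion is too proton-poor to give you a usable peak, so measuring binding to it will take a different assay.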